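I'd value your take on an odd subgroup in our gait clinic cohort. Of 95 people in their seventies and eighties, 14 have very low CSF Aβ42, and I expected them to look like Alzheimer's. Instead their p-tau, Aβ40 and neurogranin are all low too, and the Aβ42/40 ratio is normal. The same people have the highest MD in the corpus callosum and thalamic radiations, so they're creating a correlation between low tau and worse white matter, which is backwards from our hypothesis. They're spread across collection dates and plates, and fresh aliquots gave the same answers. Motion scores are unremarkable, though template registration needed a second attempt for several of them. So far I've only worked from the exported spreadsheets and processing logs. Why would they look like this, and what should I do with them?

My best bet is enlarged ventricles with altered CSF dynamics, particularly normal pressure hydrocephalus (NPH), which is common in gait clinics. Dilution or altered turnover may lower all these proteins together while preserving the amyloid ratio. Enlarged ventricles would also explain the difficult registrations and high periventricular MD, giving you the backwards correlation.

Open the structural scans first, ideally with a neuroradiologist rating all 95 blind to CSF results, and measure ventricular and intracranial volumes.

1. For NPH, look for an Evans index above 0.3, a callosal angle below 90° at the posterior commissure, tight high-convexity sulci and wide Sylvian fissures. Check the notes for urinary symptoms and tap tests, and refer suspicious cases for clinical review, since it is treatable.
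2. Atrophy or small vessel disease could add to the high MD. Look for generally widened sulci, confluent FLAIR hyperintensities and lacunes.
3. Collection could contribute if these people had large-volume taps, so compare volumes and fractions.

Whatever the diagnosis, CSF contamination may inflate MD, even with an FA threshold. Inspect the registrations and re-extract values using eroded native-space masks, with free-water correction if your acquisition supports it.

Don't exclude them on their biomarkers alone. Report results with and without an imaging-defined hydrocephalus group, and classify amyloid status by Aβ42/40. Across all 95, compare each protein's slope before and after adjusting for ventricular volume (residualized on intracranial volume), then Aβ40. If ventricular adjustment shrinks it substantially, report that the association cannot be separated from ventricular enlargement, which can also reflect real damage. If the scans are unremarkable, keep them in as people with low overall protein concentrations and use Aβ40 as a reference covariate.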